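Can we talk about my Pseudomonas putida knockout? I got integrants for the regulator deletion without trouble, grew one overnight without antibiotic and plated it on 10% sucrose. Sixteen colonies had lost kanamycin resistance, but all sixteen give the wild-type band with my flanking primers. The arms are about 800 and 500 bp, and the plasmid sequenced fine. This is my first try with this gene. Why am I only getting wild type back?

My best bet is biased resolution from the unequal arms, possibly compounded by slower growth of the mutant. The plasmid tends to both enter and leave through the 800 bp arm, and using the same arm twice restores wild type. Length alone would still predict a fair share of deletions, but real biases can be much stronger, and sixteen colonies from one integrant are too few to suggest essentiality. The loss of kanamycin resistance shows that the excision step works.

Go back and type six to eight integrants by PCR, pairing a primer outside one arm with one just across the deletion junction, so that product size shows which side recombined. Take three or four forward, favouring any that entered through the 500 bp arm, since leaving through the longer arm then gives the deletion. Plate on salt-free LB with 10% sucrose at 30 °C after about four to six hours without antibiotic, as well as after overnight growth. Screen about 48 kanamycin-sensitive colonies in total by colony PCR. Pools of four to six save work, because the shorter deletion product usually amplifies well.

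The next possibility is that the mutant is being outgrown. The shorter outgrowth helps here, as does leaving plates for 48 to 72 hours and deliberately picking small, late colonies. A quick way to tell is to run your flanking PCR on the culture and on a scrape of the sucrose plate, using primers outside both arms so that unresolved integrants cannot give the short band. A deletion band in the scrape means you should screen more, while one only in the culture suggests that mutants form but struggle on the plates. In that case, try a medium that avoids the need for whatever the regulator controls.

If you still get nothing, rebuild with matched arms of about 800 bp, checking that the deletion spares neighbouring genes and promoters. Then resolve with and without a complementing copy. If deletions appear only with complementation, try removing or depleting that copy in the deleted strain before calling the gene essential, since a mutant that is hard to isolate may still grow.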